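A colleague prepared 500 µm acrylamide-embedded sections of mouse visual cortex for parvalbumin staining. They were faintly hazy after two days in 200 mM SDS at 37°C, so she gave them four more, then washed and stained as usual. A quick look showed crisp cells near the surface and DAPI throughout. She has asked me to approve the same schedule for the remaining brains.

I would hold off, because neither observation shows antibody labeling at depth. Such sections typically stain best after one to two days of SDS. Even three reduces depth, probably by damaging epitopes, so haze does not justify six. As labs disagree on this, she should compare one, two and three days herself, using an 18-hour stain and matched full-thickness stacks. She should subtract each plane's mean outside the cell mask from its mean inside, then adopt the time whose signal halves farthest in without sacrificing brightness.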